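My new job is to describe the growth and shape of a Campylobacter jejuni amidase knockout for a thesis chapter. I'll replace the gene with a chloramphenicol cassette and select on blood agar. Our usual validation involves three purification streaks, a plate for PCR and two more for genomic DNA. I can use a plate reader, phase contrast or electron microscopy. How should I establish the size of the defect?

Adding up those plates, I get six passages before the strain counts as ready. Validation is therefore also a long spell of growth under the very handicap that I want to measure. An organism can become less impaired during such a spell, and passing a genetic check doesn't prove that it hasn't.

Here six is enough to matter. This knockout can lose much of its slowness and chaining in about five passages with no suppressor showing in the genome. Altered protein expression has been suggested, but the cause is unknown. If I validate first and look afterwards, I'll probably describe an adapted strain and give the amidase too little credit.

I'll look first, then. Several independent transformants, including the smallest and stickiest, go into the freezer as soon as I have them, and I'll record growth, texture and shape that day. Plates come before the plate reader, since these cells may not grow in broth. I'll use phase contrast on gently prepared samples, because clumping can keep long chains out of electron micrographs.

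Next I'll run the isolates and parent through six passages, freezing along the way, and compare the two ends together with minimal regrowth. Short chains can occur at both, so I need the whole distribution. I'll sequence both and complement the deletion. If the defect eases, the chapter will show both states with passage numbers and take its estimate from the earliest.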